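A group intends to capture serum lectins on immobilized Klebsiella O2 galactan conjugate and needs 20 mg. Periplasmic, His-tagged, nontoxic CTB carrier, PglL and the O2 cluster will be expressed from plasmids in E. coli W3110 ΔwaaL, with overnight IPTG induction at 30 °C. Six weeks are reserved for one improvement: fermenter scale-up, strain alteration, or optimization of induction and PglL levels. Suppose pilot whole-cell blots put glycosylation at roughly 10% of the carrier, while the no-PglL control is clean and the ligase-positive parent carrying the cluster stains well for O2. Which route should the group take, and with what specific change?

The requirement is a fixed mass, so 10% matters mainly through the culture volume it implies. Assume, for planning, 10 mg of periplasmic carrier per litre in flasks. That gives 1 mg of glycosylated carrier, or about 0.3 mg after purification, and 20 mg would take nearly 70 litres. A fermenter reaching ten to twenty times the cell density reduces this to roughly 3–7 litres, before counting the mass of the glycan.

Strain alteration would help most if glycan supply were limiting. Does anything left in this host restrict that supply or its transfer? Staining of the parent shows only that O2 is made, and no argument from these controls could identify a gene to remove. That knowledge is purely empirical. Although W3110 makes no O antigen, its remaining O-antigen genes can suppress glycosylation of CTB with O2 by PglL. Removing the block from wbbH through wbbL can bring conversion to a large majority and raise sugar yield around tenfold, rivalling the gain from a fermenter. Competition for precursors is one possible explanation, but none is established. The evidence is thin beyond this combination, and other systems can work well with the genes present.

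With conversion near 10%, the group should choose strain alteration, deleting wbbH through wbbL by lambda Red recombination while retaining wecA for O2 initiation. One flask comparison with the original ΔwaaL host, using identical plasmids and overnight induction at 30 °C, will show whether the benefit holds here. It should measure purified conjugate per litre alongside the blot, because making less carrier can also raise the percentage.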